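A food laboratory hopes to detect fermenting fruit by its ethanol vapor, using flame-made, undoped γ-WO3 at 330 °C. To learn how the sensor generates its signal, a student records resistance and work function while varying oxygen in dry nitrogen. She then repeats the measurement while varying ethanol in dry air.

Surface dipoles can move work function without moving resistance correspondingly.

**Why might her oxygen run fail as a calibration?** This oxide can give a non-monotonic relation, tentatively attributed to dipoles from molecular oxygen.

**How can she tell?** Both signals must rise reversibly with oxygen, with ln R linear in φ. Failing that, she should fit no reference.

**What should guide her instead?** She should fit the ethanol data to ln(R/R_air) = Δφ/(mkT), if they are linear. An m close to one supports depletion control without proving that affinity stays constant.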